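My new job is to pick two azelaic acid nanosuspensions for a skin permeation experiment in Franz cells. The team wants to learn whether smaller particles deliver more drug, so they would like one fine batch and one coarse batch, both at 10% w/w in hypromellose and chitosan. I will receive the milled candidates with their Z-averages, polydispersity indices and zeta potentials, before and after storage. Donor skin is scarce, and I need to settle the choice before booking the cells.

First I must put every candidate under the microscope and discard any with needles longer than 2 µm. Below about 400 nm, these suspensions usually contain needles directly after milling, even with acceptable light scattering and zeta results. My "fine" treatment could really be nanoparticles mixed with long crystals, and I would credit its permeation to the wrong size. The coarse batch needs checking too, since warm storage spreads the failure upwards in size.

I'll view redispersed, undiluted material as thin films on sealed slides, at 200× and 500×. I need fresh samples and ones kept sealed for ten days at room temperature and 40 °C, with unmilled suspension and day-zero photographs to distinguish leftover crystals. I'll look again on dosing day.

For replacements, I'll ask for 3.0% hypromellose and 240 minutes with 0.45–0.55 mm polystyrene beads at 4000 rpm, cooled throughout. This keeps needles away for ten days at room temperature, but sizes may approach 1 µm. I'll choose two steady, needle-free batches and accept a narrower size contrast if necessary.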